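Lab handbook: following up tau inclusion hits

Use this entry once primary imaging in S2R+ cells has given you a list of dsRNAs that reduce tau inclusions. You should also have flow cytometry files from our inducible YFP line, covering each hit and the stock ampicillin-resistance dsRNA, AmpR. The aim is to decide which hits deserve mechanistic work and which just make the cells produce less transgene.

1. Test AmpR before passing any hit. Induce AmpR wells, untreated wells and wells with an unrelated control identically, on several separate days. This step matters most, because a control that accidentally silences a host gene can depress YFP and make equally depressed hits look normal.

2. Scan both strands of each control against fly transcripts. Prefer zero 19-nucleotide matches, since even one could distort every comparison.

3. Calculate c, the control's signal divided by the untreated signal, with its confidence interval. Include per-cell intensity, because dimmed cells can still count as positive.

4. Compare the controls to locate any problem. Replace one that is low alone. An equal drop in both suggests a general dsRNA response, so keep dose-matched controls. Change nothing if both are comfortably within tolerance of untreated cells.

5. If AmpR is biased, provisionally multiply hit-to-AmpR ratios by c. Retest survivors against a clean control in the YFP and tau lines, because an off-target can disturb both.

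This precaution rests on one qualitative report, so do not condemn AmpR unmeasured.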